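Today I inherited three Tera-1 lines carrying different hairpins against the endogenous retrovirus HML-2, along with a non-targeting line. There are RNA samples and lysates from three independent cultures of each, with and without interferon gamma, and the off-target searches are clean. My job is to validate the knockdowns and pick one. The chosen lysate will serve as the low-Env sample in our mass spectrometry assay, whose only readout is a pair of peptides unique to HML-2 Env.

I first need to settle how far this validation has to reach. Hairpins against one retroviral family may also lower distant families, possibly by weakening the interferon or NF-κB signals that drive their promoters. That matters when someone assigns a downstream phenotype, such as cytokine release, to the targeted family. In that case I would measure other expressed families whatever the sequence search said.

Our only readout, though, is a pair of peptides unique to HML-2 Env. No signaling phenotype is being assigned to anything, and other families cannot contribute those peptides. A lysate with little Env serves its purpose whatever else changed in the cells. Ordinary validation of the target will do.

1. I'll treat the RNA with DNase and reverse transcribe equal amounts. I'll keep no-reverse-transcriptase controls, because the many genomic copies could easily give a false signal.
2. I'll check primer efficiency, then run env and two reference genes that stay stable with interferon gamma.
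3. For each culture, I'll subtract the mean reference Ct from the env Ct. Subtracting the same quantity for the identically treated non-targeting line gives ΔΔCt, and 2^(−ΔΔCt) gives the share of RNA left.
4. I'll summarize each hairpin separately across the three cultures, working out confidence intervals on the Ct scale before converting them.
5. I'll measure Env by immunoblot with equal protein loading, since a drop in RNA does not guarantee a similar drop in protein.
6. I'll choose the line with the lowest reproducible Env level and aliquot its lysate alongside the matched control.

My report will state how much HML-2 env RNA and protein remain in each condition, and then the lysates can go to the mass spectrometry bench.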